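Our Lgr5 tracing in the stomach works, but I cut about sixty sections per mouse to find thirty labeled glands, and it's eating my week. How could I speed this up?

I would switch to whole mounts, so you can find labeled glands from the surface and image only those. One cleared piece of antrum shows far more glands than sixty sections, and avoids counting the same gland twice. Assuming your reporter is fluorescent, try this:

1. Open the stomach along the greater curvature, rinse it and pin it flat on silicone. Concentrate on the antrum and pylorus, where Lgr5 labeling is usually most abundant.

2. Fix in 4% paraformaldehyde for two to four hours at 4°C, wash, and peel away the muscle layer if it separates easily.

3. Stain with DAPI and clear for one to three days in a medium that preserves fluorescent proteins, such as CUBIC or fructose-glycerol. Several mice can be processed together with little bench time.

4. Mount with a spacer, gland bases toward the objective. Tile at 4x or 10x, then take 20x stacks of labeled glands. For frequencies, count systematically spaced fields so you don't favor bright patches.

With a LacZ reporter, stain the opened stomach with X-gal and count under a dissecting microscope. If you need thin sections for antibodies, locate labeled patches first and embed only those. Vibratome slices of 100 to 200 µm are a good fallback for seeing whole glands, while sections cut parallel to the surface sample hundreds of glands at once if you only need counts.

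You may also be able to raise the yield. If you currently give one low tamoxifen dose and don't need single-cell clones, try 2 to 3 mg in an adult, bearing in mind that high doses injure parietal cells and can alter gland behavior. The common Lgr5-EGFP-IRES-CreERT2 allele is silenced in many glands, which more tamoxifen won't overcome. Lgr5-2A-CreERT2 is the longer-term answer to that. If glands that express the driver still rarely label, try another reporter, since even a bright one can recombine poorly after a brief pulse. Any gain depends on the driver, so compare the two in littermates at the same dose before switching.

On your next mouse, split the stomach lengthwise and process one half each way to check that the methods agree.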